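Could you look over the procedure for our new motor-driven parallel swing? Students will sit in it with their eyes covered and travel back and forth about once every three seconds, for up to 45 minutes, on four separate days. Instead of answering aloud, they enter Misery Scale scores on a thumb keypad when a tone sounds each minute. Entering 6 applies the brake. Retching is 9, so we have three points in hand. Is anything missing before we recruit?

Those three points give you no dependable time. The scale only orders symptoms, and mild nausea can become retching or vomiting within 30 seconds, even after steady scores. Across repeated visits, that could affect roughly a quarter of your students.

Either keep 6 and prepare consent, bags and cleaning for vomiting, or brake at 5 or higher, using 4 for greater caution. Let the keypad accept changes at any moment.

Evidence for that rate is limited, and earlier cutoffs are untested, so pilot your rule and keep observing after the swing stops.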